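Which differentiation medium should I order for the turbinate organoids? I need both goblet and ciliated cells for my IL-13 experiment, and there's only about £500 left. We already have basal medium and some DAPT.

I'd order PneumaCult-ALI from STEMCELL Technologies. Although designed for inserts, it is also used for nasal organoids in Matrigel and gives both ciliated and goblet cells. One 500 mL kit should fit your budget, but get a quote including VAT, delivery, heparin and hydrocortisone, which are sold separately. It comes with its own base, and I wouldn't substitute yours.

Leave out the DAPT. Blocking Notch favours ciliated cells at the expense of secretory cells and can suppress the very IL-13 response you want to measure.

Differentiate for 21 to 28 days, feeding three times weekly, and add 10 ng/mL IL-13 for the final seven days, alongside vehicle controls. Expect more MUC5AC and usually less FOXJ1. Starting IL-13 earlier is better if your question is whether it prevents ciliation. Freeze the supplements in aliquots as directed and make up small batches, since complete medium keeps for only about two weeks.

If your organoids are mostly solid, four days in growth-factor-free Advanced DMEM/F-12 before differentiation may open lumens and make room for cilia. This doesn't suit every culture and may not carry over to a protocol without DAPT, so check both cell types against a few wells switched directly.

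The PneumaCult Airway Organoid differentiation medium is a good alternative if you want a supplier's protocol written for domes and the quote fits. If you still need to buy IL-13 and money runs short, a 1:1 mix of DMEM and supplemented bronchial epithelial medium with about 50 nM retinoic acid may be cheaper, particularly if that is the basal medium you have. It is more variable, so try a few wells first.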